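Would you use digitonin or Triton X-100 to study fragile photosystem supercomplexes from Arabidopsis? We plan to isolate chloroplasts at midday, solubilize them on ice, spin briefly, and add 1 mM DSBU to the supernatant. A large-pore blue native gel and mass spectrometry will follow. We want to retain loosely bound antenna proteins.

Pairing a cross-linker with a mild detergent makes me check the sequence, since material that is bonded together first can resist dissolving. Chloroplasts treated with DSBU while intact give poor digitonin yields, probably because their thylakoids become joined, and their largest assemblies then call for SDS.

Your DSBU, however, goes into the supernatant. Extraction is already over, so the links cannot hinder it. During solubilization your antenna proteins will have only their own weak contacts to hold them, and Triton is more likely to strip them off. Choose digitonin, clear and cross-link as planned, and run the blue native gel with the usual Coomassie.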